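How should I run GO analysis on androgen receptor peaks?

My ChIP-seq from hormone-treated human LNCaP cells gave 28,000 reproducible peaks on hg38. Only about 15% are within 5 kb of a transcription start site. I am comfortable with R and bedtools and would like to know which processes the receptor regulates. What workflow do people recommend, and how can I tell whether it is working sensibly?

Most people hand each peak to the nearest gene, but this misses enhancers acting across other genes. Keeping only peaks with documented targets is no cure, because the documentation has enormous gaps. Use those targets where available and fall back on proximity for everything else.

1. Match peaks within 5 kb of a start site to the nearest gene.
2. Combine DNase hypersensitive sites and CAGE enhancers across cell types, cutting out promoter windows. Otherwise leave their edges alone. Enlarging them to 1 kb is much likelier to hurt than help.
3. Attach targets using the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations. Allow multiple targets. Merely sharing a CTCF loop adds little.
4. **Match every distal peak still lacking a target to the nearest start site.** Without this, do not expect to beat the simple approach. Your map should span the entire genome.
5. Supply that map to Poly-Enrich, since genes assigned more sequence catch more peaks by chance. Use FDR < 0.05.

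To check performance, treat the receptor's own GO biological process terms containing 15 to 2,000 genes as positives. Draw equally many size-matched negatives, avoiding close relatives of the positives. Count enriched positives (TP), enriched negatives (FP) and missed positives (FN), then average F1 = 2TP/(2TP + FP + FN) over ten draws. Score plain nearest-gene assignment too. For a formal comparison, add public data for other factors, apply a paired Wilcoxon test, and confirm on factors you set aside. Always compare identical peak sets, because more peaks raise scores.

Expect a clear benefit for distal peaks and a smaller one once promoters are included. GO annotations only approximate true regulation, and this check favors broad coverage. The map also admits more false links, so claims about an individual enhancer need stricter evidence from your cells.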